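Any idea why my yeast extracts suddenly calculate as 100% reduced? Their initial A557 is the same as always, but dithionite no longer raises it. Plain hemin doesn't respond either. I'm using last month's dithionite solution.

Your dithionite has almost certainly gone off. In solution it reacts with oxygen and decomposes within hours to days, so last month's will be dead. If you calculate percent reduced as initial A557 divided by A557 after dithionite, no increase automatically gives 100%. The hemin result points the same way, and your unchanged initial readings suggest the extracts are fine.

Add a few grains of solid sodium dithionite to hemin in your usual alkaline pyridine, mix gently and scan. It should turn pinkish red within seconds, with a sharp peak at 557 nm and a smaller one near 525 nm. If it doesn't, try an unopened bottle, since the powder also spoils with moisture. If that fails too, remake the pyridine/NaOH reagent.

For future runs, use about 1 to 2 mg of solid per mL, or make a 0.5 M stock (87 mg/mL) in degassed 0.1 M NaOH that day and add 10 µL per mL. Keep it sealed, check it on hemin first, and confirm that a second addition gives no further rise.

Any totals measured with the old solution need repeating. Your initial readings are still usable, so if you have recent extracts left, reduce them with fresh dithionite and recalculate. Heme degrades in alkaline pyridine, so older ones are better prepared again.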